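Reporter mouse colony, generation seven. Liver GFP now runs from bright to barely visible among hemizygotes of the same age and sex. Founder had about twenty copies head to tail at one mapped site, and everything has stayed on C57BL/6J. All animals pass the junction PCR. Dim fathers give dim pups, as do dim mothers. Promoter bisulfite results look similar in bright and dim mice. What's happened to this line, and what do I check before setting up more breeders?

The array has most likely lost copies through recombination between repeats. Junction PCR would stay positive, while similar methylation and transmission through both sexes argue against promoter silencing and imprinting.

1. Measure GFP copy number by ddPCR or qPCR against Tfrc in about five bright and five dim hemizygotes, plus early generation DNA. Fewer copies in dim mice supports contraction, which breeding won't reliably reverse.

2. If counts match, look for rearrangement by Southern blot or long reads.

3. If the array is intact, examine liver sections for patchy expression, which suggests silencing your bisulfite amplicon missed.

Breed only from bright animals with verified copy number, recheck each generation and freeze sperm from good males now. If bright branches keep fading, recover archived stock or make a single copy Rosa26 knock-in.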